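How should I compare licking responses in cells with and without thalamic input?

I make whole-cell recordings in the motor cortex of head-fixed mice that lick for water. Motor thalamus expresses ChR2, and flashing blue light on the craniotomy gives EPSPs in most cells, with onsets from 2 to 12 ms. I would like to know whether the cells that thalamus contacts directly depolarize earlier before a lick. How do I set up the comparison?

Best answer: First calibrate a latency cutoff in separate sessions, because some responders are probably driven through their neighbors.

Record EPSPs to 2 ms pulses at about 20 mW in a 400 µm spot. Put 1 mM tetrodotoxin (TTX) alone on the cortex, wait until current injection evokes no spikes, and repeat. Direct EPSPs persist and relayed ones vanish. Don't copy the slice recipe. With light this strong you don't need the convulsant 4-aminopyridine to restore release, and micromolar TTX might leave deep cells firing.

Do this in roughly 15 cells and choose the pre-drug latency that best separates the groups, probably near 5 ms. Check that glutamate antagonists abolish the surviving EPSPs and that no local cell bodies express ChR2.

Now sort your licking cells by that cutoff, without drugs, and compare their pre-lick depolarization. Include old recordings only if the illumination matched, since dim light delays direct responses. If the calibration groups overlap substantially, apply TTX after each behavioral recording instead. Either way, weak connections may be missed.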